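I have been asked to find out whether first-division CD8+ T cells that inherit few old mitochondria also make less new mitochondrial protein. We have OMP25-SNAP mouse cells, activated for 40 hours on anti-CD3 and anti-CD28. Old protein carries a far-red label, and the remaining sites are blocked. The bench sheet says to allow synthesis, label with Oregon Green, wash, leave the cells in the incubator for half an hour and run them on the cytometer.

That half hour worries me. Nearly all these cells should label, but autophagy removes green signal over roughly 30 minutes to two hours at 37°C, fastest in cells with little old label. I could mistake their clearance for low synthesis, even with identical timing.

I will wash two or three times cold and acquire immediately from ice, checking that signal clearly exceeds tag-negative and freshly blocked controls. That is my synthesis estimate. Separate aliquots will go back to 37°C with 20 nM bafilomycin A or vehicle for 30, 60 and 120 minutes. Dimming that bafilomycin reduces indicates clearance.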